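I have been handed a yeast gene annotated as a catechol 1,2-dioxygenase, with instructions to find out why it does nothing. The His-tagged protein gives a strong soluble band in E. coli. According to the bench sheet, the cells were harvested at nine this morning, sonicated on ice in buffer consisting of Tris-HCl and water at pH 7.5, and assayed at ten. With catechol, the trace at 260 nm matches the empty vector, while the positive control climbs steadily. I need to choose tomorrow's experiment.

My usual next move is to check iron loading, which can be premature if handling has silenced a working enzyme. Roche cOmplete EDTA-free protease inhibitor can remove nearly all of a yeast catechol dioxygenase's activity, and frozen or stored lysate can also test falsely negative. Either would send me back for a fresh, inhibitor-free extract. This extract, though, was made in Tris alone and assayed within an hour of harvest, so it already meets that standard. I will check iron loading tomorrow, then tag placement and other substrates.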